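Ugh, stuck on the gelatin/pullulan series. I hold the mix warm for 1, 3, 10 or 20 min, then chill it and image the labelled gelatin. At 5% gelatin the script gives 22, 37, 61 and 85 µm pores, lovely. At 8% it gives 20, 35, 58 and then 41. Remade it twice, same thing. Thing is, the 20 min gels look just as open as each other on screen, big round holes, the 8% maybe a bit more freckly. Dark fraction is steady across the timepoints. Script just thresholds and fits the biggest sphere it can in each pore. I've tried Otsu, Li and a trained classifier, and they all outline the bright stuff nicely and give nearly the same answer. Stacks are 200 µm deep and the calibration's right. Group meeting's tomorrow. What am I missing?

My bet is the freckles. They are probably small gelatin-rich droplets inside the pores, and your sphere can't contain a single bright voxel. One speck near the centre roughly halves the diameter that fits, which is about what 41 versus 85 µm looks like. They barely affect the dark fraction, and all three segmentations agree because each correctly labels them as bright.

Secondary phase separation could explain them, as gelatin left in the pullulan-rich pools comes out on chilling. That is more likely with more gelatin and bigger pools, where it can't diffuse to the walls in time.

Here's what I'd do tonight.

1. Overlay the fitted spheres or distance map on an 8%, 20 min stack. Spheres wedged between freckles would confirm it. Scroll through z, since the culprit may lie in another slice. Measure ten holes by hand at their widest, wall to wall and ignoring freckles, then do the same in a freckle-free stack to see any offset between you and the script.

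2. Remove bright islands from a copy of the mask before fitting, keeping the original for dark fraction. Keep only the connected gelatin network, or drop 3D objects below a size cutoff just above the largest freckles, perhaps 5 to 10 µm in diameter. Do this in 3D, because real struts can look like islands in a single slice, and check pieces touching the stack edge by eye.

3. If freckles touch the walls, add a small morphological opening of the bright phase, narrower than your thinnest real wall.

4. Rerun all eight conditions identically. The 8%, 20 min value should climb, probably to around 80 µm, while the rest barely move. Check it against your hand measurements, since the cleanup can miss droplets or remove real wall.

If it stays low, look at the freckles in the raw images. Single pixels that move between scans are noise and need a median filter, whereas droplets persist across neighbouring slices. Should the cleanup prove fiddly, hand measurements of 30 to 50 pores per condition, marked as manual, will do for tomorrow.

For the meeting, show the overlay with the raw and corrected curves. If the freckles are droplets and appear in the remade gels too, present them as a likely real second level of structure and give their volume fraction.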